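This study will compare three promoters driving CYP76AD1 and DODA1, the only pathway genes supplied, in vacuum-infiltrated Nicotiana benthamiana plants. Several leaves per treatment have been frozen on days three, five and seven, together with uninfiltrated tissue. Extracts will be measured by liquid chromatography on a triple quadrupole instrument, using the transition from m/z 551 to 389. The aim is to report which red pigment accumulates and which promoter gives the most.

Peak identity will be settled before promoters are compared. We expect mainly gomphrenin I, probably because a host enzyme glucosylates betanidin at position 6, whereas betanin requires position 5. Gomphrenin I, betanin and isobetanin share the chosen transition and absorb near 538 nm, so neither signal can name the product.

Ground tissue will be extracted on ice with 10 microliters per milligram of 50% methanol containing 1 mM ascorbic acid and 0.5% formic acid. We will start with a 20-minute C18 gradient of 2–22% acetonitrile in 0.1% aqueous formic acid, adjusting it until gomphrenin I and betanin standards resolve.

An assignment will require a matching retention time and a single, enlarged peak after spiking, with each standard added separately. Additional plants coexpressing a cyclo-DOPA 5-O-glucosyltransferase will provide a betanin-producing control.

Each isomer will be integrated separately for every leaf and harvest, since proportions vary, and promoters will be compared on those areas. Support for our expectation is thin and the host enzyme is unknown, so the standards will determine the reported name.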